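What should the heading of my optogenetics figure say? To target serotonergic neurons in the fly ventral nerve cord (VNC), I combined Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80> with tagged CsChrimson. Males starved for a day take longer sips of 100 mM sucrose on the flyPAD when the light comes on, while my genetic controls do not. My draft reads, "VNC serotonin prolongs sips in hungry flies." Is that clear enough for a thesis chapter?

That heading claims more than the genotype establishes. This intersection can retain a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. Judging by position alone, the SEL cells are sugar-responsive, so they could influence sipping.

Co-stain your tagged effector and serotonin in several flies of that genotype, and count cells in both clusters. Unless they prove empty, write, "Activating Trh/tsh neurons, including VNC, SEL and PLP cells, prolongs sips in starved flies." Credit the VNC only if longer sips persist with brain expression verifiably absent.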